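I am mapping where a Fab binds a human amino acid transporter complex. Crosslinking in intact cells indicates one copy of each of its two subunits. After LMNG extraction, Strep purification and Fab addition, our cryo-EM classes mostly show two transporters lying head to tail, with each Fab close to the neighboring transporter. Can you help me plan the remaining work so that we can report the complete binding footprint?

A footprint drawn from these particles could include contacts with a neighbor that is only there in detergent. The head-to-tail geometry and your crosslinking both point to artificial association, and masking one copy cannot undo any distortion it causes.

Make a sample of single transporters first. Screen additives on the protein you have, ramping from 20 to 95 °C at 1 °C per minute beside buffer and water controls. Record aggregation as well as unfolding. Treat improvements only as leads, because a stable protein can still be paired.

Include arginine among the candidates. It helps with fungal SAM complex, although that does not guarantee success with a transporter. Try 200 mM during solubilization, resin washing and elution, with pH corrected, even if the thermal effect requires more. Drop it at gel filtration. Do not count on adding it to your present stock, since reversal has not been established.

Compare fresh preparations with and without each additive by blue-native PAGE, including samples at grid concentration. Choose the lowest dose yielding mostly single transporters, verify both subunits by SDS-PAGE, and then add Fab.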